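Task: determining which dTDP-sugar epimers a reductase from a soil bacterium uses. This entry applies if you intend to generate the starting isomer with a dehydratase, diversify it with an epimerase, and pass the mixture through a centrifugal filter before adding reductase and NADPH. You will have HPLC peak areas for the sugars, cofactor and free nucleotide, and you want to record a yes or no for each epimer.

Base each yes on a product. Epimers that a reductase does not use can fall along with the one it does, even in a filtrate. That behaviour is established for one Campylobacter jejuni epimerase and one filtration protocol with GDP-linked sugars; check for it with dTDP-sugars. Epimerase carryover is the probable explanation, though untested. Spontaneous change and activity in the reductase stock are alternatives.

1. Record a time course beginning within 5 minutes, as a good substrate may already be gone by then. Suspect interconversion if one product grows while several peaks fall, or keeps growing after its apparent substrate runs out.

2. Run a control without reductase. Compare products and NADPH turnover to catch products that coelute with starting sugars. Follow free nucleotide to detect breakdown.

3. Give the reductase starting isomer that has never met epimerase. It may be a substrate itself. Products exclusive to the full mixture implicate the other epimers without distinguishing them. Determine product configurations where you can.

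4. Make a subset of epimers with a more selective epimerase, if you have one. Keep the incubation brief, since others can emerge within hours.

5. Check carryover by adding fresh starting isomer to the filtrate and to an epimerase-free mock filtrate, neither containing reductase. Follow replicates for the whole assay period. A clear rise in epimers only in the real filtrate means epimerase remains, so try another removal method and retest. Similar rises in both suggest spontaneous change, which filtering will not cure. No rise leaves slight carryover possible and says nothing about the reductase stock.

Is this certain to settle the matter? No. The procedure is workable, but it has not been shown to beat alternatives, and some products may stay unassigned. Whatever the carryover result, enter yes only for epimers tied to a product, and mark the rest unresolved.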